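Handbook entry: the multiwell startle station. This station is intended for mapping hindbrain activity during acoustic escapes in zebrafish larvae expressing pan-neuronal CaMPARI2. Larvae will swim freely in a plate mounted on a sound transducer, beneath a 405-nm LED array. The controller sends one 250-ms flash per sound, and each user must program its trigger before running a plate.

1. Enter 750 ms from sound to flash onset as your default. Although escapes can finish within 200 ms, free-swimming larvae give stronger, more consistent hindbrain labeling at 750 ms than at 250 ms.
2. Run separate groups at both onsets in one session with identical flashes, because results differ between labs and this station needs its own check.
3. Normalize both to one control group whose flash ends as the sound begins, so they share a baseline.
4. Save the onset that enriches your preselected regions more strongly and consistently.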